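How many kinds of molecule are there in one band? Consider DNA copied in a test tube. Copies that restarted past a damaged site contain gaps, resist cutting enzymes and stay full length. Some other copies survive a nearby cut too, though nobody knows why. They swell the same band, and separating the strands on a second gel exposes them.

Passing one test, you see, puts things in the same bin without making them the same thing.

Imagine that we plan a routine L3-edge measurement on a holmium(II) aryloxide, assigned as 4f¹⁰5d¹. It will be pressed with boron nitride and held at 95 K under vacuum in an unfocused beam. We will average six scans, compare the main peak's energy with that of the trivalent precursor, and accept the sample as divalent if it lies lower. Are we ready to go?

Again there is just one criterion, and anything that meets it will be taken for the intended product. Peak energy is our bin. In the cyclopentadienyl relatives, divalent and trivalent holmium are about 0.5 eV apart. If aryloxides are similar, a half-oxidized sample will also give one slightly lowered peak, and we will call it intact.

We need the equivalent of that second gel, and those relatives suggest one. Take the second derivative of their spectra, and the trivalent complex has a minimum near 8073 eV, 2–3 eV below its peak, which the divalent one has lost. New ligands may behave differently, so add a 1:1 mixture before we run, and give all three samples the same settings, foil calibration and smoothing. The precursor should show the minimum and the mixture a weaker one. If they do, and our sample shows none at comparable noise, we can call it mainly divalent, though we cannot quote a purity.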